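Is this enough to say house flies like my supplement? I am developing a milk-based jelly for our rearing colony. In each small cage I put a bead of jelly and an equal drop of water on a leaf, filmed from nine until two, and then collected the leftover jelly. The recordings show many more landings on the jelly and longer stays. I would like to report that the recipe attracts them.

Your jelly was still there at two, whereas a small water drop probably vanished that morning. Flies may frequent any persistent, moist bead, so water can make an ordinary recipe look attractive, even before drying.

Put the jelly opposite a same-sized bead made only of agar and water that lasts the session. Run separate cages with agar opposite water. Randomise sides and compare landings and contact time within cages, keeping the pairings separate. Claim attraction beyond a plain bead only if jelly beats agar. Agar can rival bait for spotted-wing drosophila; your cages will check this for house flies.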